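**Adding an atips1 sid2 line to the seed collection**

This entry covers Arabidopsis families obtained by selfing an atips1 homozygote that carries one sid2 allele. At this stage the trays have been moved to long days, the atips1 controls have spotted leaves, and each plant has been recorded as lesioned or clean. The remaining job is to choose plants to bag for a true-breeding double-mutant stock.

Clean plants in these families are mostly heterozygotes, because a single copy of the otherwise recessive sid2 blocks atips1 lesions. Choosing by eye picks the wrong genotype two times in three.

1. Confirm that the controls shared the family's light, day length and induction age, since late induction also reduces lesions.
2. Compare the tally with both 3:1 and 1:3. Three clean plants per lesioned one points to dominant suppression.
3. Genotype at least ten clean plants at SID2. The chance of finding a homozygote among n is 1 − (2/3)^n, or about 98% for ten.
4. Genotype several lesioned siblings too. They should all have two functional copies, with heterozygotes confined to the clean class. This verifies dominance in your material, which is necessary because the evidence covers only one allele combination.
5. Bag only confirmed sid2 homozygotes. This step matters most, because seed from a clean heterozygote will give about a quarter lesioned plants in the next user's experiment.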